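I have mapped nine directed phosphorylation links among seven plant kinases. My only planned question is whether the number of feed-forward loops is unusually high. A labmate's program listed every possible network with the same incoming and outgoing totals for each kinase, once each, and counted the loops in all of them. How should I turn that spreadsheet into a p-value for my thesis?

Divide the number of listed networks with at least as many loops as yours by the total listed, including your own in both. That fraction is your exact one-sided p-value.

Motif results need confirming across independent runs when the comparison networks come from a chain of edge switches, which may explore only a small part of the possibilities. Your spreadsheet contains every possibility once, so rerunning would return the same answer. Report the p-value with your observed count and the mean across the list, stating that you tested loop counts by complete enumeration.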